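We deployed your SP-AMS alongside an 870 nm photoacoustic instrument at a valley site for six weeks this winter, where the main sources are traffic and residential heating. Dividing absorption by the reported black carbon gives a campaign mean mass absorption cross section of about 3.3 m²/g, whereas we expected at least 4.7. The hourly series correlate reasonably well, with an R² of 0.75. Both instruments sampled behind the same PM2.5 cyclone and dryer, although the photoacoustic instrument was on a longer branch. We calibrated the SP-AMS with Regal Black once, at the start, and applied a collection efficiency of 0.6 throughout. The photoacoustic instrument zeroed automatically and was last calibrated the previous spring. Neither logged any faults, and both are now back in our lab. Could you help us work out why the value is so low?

My best bet is that the 0.6 collection efficiency is inflating your black carbon. Coated winter soot focuses into the laser better than bare Regal Black, and using 0.85 would give 4.7 m²/g. Plot the hourly cross section against the organic to black carbon ratio. Lower values with thicker coatings would support a coating-dependent correction.

A constant offset points instead to calibration or line losses. Repeat the Regal Black calibration before touching the laser alignment, checking the assumed particle mass and doubly charged particles. Then recalibrate the photoacoustic instrument and sample soot with and without its longer branch. A 30% loss is unlikely unless the tubing leaked or was nonconductive.

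If those pass, check whether C5+ and larger clusters surge during any wood smoke episodes. The laser may char organics from smoldering, though this is uncertain in ambient air. If they do, try reprocessing data and calibration with only C1+ to C4+. Then compare both instruments on bare and coated soot against an SP2 or filter elemental carbon, rather than tuning to 4.7.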